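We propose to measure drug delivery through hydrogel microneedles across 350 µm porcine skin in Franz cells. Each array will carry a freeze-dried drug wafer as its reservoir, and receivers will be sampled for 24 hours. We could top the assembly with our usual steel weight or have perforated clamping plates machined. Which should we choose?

Review. The proposal relies on a lightly held part staying in position throughout a long measurement. Such parts can shift when liquid is introduced around them, so I checked what the donor will contain. With a liquid reservoir such as PEG 400, a loose permeable weight can let needles out before they swell, producing cells with no delivery.

Here the reservoir is a solid wafer. Nothing floods the array, and no solution has to pass through the weight. A conventional weight works under these conditions, so machining is unnecessary. Press the array in for 30 seconds, place the wafer on its backing, set the usual weight on top, and sample as proposed.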